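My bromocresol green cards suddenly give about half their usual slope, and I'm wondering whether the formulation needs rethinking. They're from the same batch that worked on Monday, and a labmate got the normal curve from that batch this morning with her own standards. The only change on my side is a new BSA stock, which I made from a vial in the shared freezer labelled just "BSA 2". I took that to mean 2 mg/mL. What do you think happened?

Your new stock is most likely about half as concentrated as you assumed. Your labmate's normal curve shows that the cards work, so leave the formulation alone. "BSA 2" could easily mean tube 2 or batch 2, and a 1 mg/mL solution treated as 2 mg/mL would give just this result.

The quickest check is absorbance at 280 nm against the matching buffer. With a 1 cm path, BSA reads about 0.67 at 1 mg/mL and 1.33 at 2 mg/mL. Measure both the vial, thawed and mixed, and your stock.

- If the vial reads about 0.67, the label misled you. Recalculate your concentrations, and the slope should recover.
- If the vial reads about 1.33 but your stock is low, suspect a dilution slip or sampling before it had fully thawed and mixed. Remake the standards.
- If both read as expected, ask the owner what it is dissolved in, since a different buffer or an additive can suppress dye binding.

Without a UV instrument, run your standards beside your labmate's on one card and photograph them together.

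For your next run, I'd use a certified standard or dissolve 20 mg of BSA to 10 mL in your usual diluent, then label aliquots with concentration, buffer and date. Any unknowns read against the suspect curve will be roughly twofold too high, so recalculate or repeat them.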